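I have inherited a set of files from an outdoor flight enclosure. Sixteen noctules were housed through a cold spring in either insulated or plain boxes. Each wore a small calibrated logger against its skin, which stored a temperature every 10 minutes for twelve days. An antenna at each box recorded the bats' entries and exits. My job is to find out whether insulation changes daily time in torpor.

It is tempting to match each antenna exit to the preceding logger value and call that normal. But loggers measure skin just as radio tags do, and a bat may leave before its skin reads warm. The mode could be equally cold after days of torpor. I would lose the most torpor from whichever group stayed coldest, possibly erasing the box effect.

I will instead combine all twelve days of valid readings per animal and set its threshold at the 80th percentile minus 3°C. Two or more successive values under the threshold make a bout, and I will sum bout minutes by day, omitting days with over an hour missing.

Before comparing boxes, I need to draw that percentile on every trace. Unless the animal was warm for more than roughly a fifth of its record, this anchor fails too. I will keep such animals but label their totals as lower bounds.

These settings have no physiological validation, so I will see whether the box effect survives a higher percentile, different margins, and removal of those animals. Daily minima give me a comparison that needs no threshold.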